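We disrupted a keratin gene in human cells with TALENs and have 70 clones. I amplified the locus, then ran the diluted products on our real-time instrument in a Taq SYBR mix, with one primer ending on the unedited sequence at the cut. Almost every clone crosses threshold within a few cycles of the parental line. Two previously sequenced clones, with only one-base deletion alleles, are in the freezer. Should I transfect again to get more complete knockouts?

First run those sequenced clones, because Taq can extend your primer on small indels, making knockouts look unedited. Alongside parental template, test an annealing gradient including Tm +4 °C. Also titrate MgCl₂ from 0.75 to 1.5 mM in magnesium-free buffer with 200 µM dNTPs, using 0.05 mM steps up to 1.0. Labs disagree on whether heat suffices, so check both. A narrow window near 0.8–1.0 mM can suppress indels through 40–45 cycles while detecting about 1% wild type. Rescreen where only the parental control amplifies, then sequence negatives that gave a first-round product.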